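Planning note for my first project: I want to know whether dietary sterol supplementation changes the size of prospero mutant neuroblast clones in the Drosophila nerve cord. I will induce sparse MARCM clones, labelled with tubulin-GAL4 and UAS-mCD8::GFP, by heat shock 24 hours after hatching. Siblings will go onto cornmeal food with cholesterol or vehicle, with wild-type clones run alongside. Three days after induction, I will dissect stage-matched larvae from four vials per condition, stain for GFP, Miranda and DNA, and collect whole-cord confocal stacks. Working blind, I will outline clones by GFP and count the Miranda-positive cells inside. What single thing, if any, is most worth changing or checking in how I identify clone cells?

Your count depends on GFP marking clone cells equally well across genotypes and diets. Cells lacking prospero largely fail to differentiate, so a driver tied to neuronal identity could fade in the very cells you want to count. Tubulin-GAL4 avoids that dependence, and there is no obvious reason for cholesterol to switch it off. Inherited GAL80 delays labelling after recombination, but three days of turnover and division should leave little in a proliferating lineage.

Because mCD8::GFP sits in membranes, it also labels neurites and can make an unlabelled neighbour appear to have a green edge. That would matter more if you were measuring fluorescent area. With confocal stacks and a DNA stain, you can assign each nucleus to its own surrounding GFP and Miranda signal, including in dividing cells where Miranda forms a crescent. Any burden from expressing the tag is shared across diets, as is the stress of heat shock.

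Large mutant clones could touch and be scored as one, exaggerating a growth effect, but sparse induction makes that uncommon, and whole-cord stacks let you follow their boundaries in depth. Miranda also persists briefly in newborn ganglion mother cells, so the count represents Miranda-positive cells rather than strictly neuroblasts. That suits these undifferentiated clones, and your wild-type clones show the normal baseline.

Finally, cholesterol is the precursor of ecdysone and could shift developmental timing, and with it Miranda expression. You are matching stages, though, and dissecting before most thoracic neuroblasts stop dividing in the pupa. The vehicle control covers effects of the solvent, while blinding keeps borderline calls from favouring either diet.

I see little risk that misidentified cells would create or hide a dietary effect, so go ahead with your identification method as planned.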